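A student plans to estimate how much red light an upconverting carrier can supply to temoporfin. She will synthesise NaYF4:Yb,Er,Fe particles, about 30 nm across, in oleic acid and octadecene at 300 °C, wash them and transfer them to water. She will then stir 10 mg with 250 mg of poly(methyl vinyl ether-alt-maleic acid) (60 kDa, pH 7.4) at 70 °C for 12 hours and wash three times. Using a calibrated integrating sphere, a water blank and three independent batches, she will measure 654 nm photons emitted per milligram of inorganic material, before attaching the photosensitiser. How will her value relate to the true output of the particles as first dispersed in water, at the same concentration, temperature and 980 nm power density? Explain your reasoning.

The measured particles differ from the freshly dispersed ones in having a polymer coat and having spent 12 hours in warm water. The blank corrects for neither, and three batches would share any resulting bias, so both effects need sizing.

The coat could alter surface quenching. Small particles without an inert shell lose much of their excitation to nearby O–H vibrations, but that large penalty is paid on transfer to water and is already present in the reference state. Binding carboxylates replaces some surface water with a highly hydrated polymer, leaving a broadly similar environment. The polymer has no appreciable electronic absorption at 654 or 980 nm, and 70 °C is far too low to change the crystal phase or redistribute dopants by diffusion. A modest change in either direction is plausible, but a severalfold change is unlikely.

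Etching is the other concern, because NaYF4 is slightly soluble and the excess carboxylate can bind released rare-earth ions. However, accumulating fluoride opposes further dissolution in a closed vessel, provided the suspension is not very dilute. Expressing output per milligram of recovered inorganic material cancels the lost mass, leaving only the lower efficiency of smaller or damaged particles. As a rough illustration, losing 10% of the mass reduces a 30 nm diameter by just 1 nm, which might cost around a tenth of the brightness. Halving the output would require much heavier erosion, which is unlikely at around a milligram per millilitre without phosphate.

Her value should therefore approximate the output of the particles as first dispersed in water, probably within a few tens of percent as a rough estimate. She should determine inorganic mass after washing, and can measure a fresh uncoated aliquot if she needs a tighter comparison. The coated value is also the relevant one for estimating the red light available to temoporfin at that power density.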